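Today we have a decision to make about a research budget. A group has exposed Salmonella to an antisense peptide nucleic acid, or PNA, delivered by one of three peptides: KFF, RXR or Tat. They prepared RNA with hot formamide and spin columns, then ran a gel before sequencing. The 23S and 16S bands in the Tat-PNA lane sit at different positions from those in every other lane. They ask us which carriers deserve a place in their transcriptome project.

A band's position reflects everything that happened to the RNA, including how you got it out of the cell. When Tat-PNA treatment is followed by hot formamide lysis, both large rRNAs can change markedly in apparent size, and a column does not cure this. Bound conjugate might be responsible, but that remains untested.

So if you drop Tat now, you may lose a useful carrier over an artifact. The normal KFF and RXR lanes cannot vouch for the extraction, and neither could free Tat. You need cells exposed to each complete conjugate.

Repeat the treatments, include scrambled sequences, and divide each culture. Give half the original lysis. Stabilize the rest with RNAprotect, pellet it, and give it five minutes at room temperature in TE with 0.5 mg/mL lysozyme. Add 3.5 volumes of RLT, bring ethanol to 60%, and use miRNeasy columns for both halves. Then run equal amounts beside untreated RNA.

If targeting and scrambled Tat-PNA both shift with formamide and neither does with lysozyme, keep Tat in the project and prepare every library from lysozyme extracts.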